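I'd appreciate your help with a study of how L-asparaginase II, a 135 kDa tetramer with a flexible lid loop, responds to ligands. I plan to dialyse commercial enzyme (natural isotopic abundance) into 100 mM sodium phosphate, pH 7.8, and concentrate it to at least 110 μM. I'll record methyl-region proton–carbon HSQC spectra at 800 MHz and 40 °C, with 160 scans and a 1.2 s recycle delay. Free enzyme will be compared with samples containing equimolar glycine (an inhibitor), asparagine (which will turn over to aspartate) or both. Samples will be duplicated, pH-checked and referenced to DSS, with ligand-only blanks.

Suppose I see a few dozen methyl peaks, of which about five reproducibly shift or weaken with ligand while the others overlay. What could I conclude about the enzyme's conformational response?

The main question is how much of the enzyme those peaks represent. Each subunit has roughly 180 methyl groups, so a few dozen peaks cover only a minority. In a fully protonated 135 kDa protein with 1.1% carbon-13, slow tumbling broadens many signals from rigid regions below detection. The survivors will be biased towards mobile side chains, loops and termini, so the core could rearrange without your seeing it.

Your duplicates, pH checks and blanks make the five changes credible. However, a shift can reflect either nearby ligand or altered conformation, and weakening can reflect exchange or reduced mobility. Lid closure would fit, but unassigned peaks cannot locate the effect. Asparagine will be consumed before acquisition, so those samples report on aspartate.

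You could conclude that ligand changes the environment or dynamics of a few observable methyls. You could not conclude that the response is confined to the lid or that the remaining structure is unchanged. Testing that would take assigned methyl-TROSY spectra of deuterated, methyl-labelled enzyme titrated to saturation.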